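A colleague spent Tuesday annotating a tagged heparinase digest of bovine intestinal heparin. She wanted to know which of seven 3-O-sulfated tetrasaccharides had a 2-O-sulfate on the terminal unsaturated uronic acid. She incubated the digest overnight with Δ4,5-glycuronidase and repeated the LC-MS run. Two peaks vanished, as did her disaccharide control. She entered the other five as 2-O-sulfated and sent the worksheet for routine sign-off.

Many 3-O-sulfated tetrasaccharides withstand glycuronidase even when their terminal 2-position is free. Her five survivors therefore remain unassigned, and the control shows only that the enzyme was active. She should incubate fresh digest with Δ4,5 2-O-sulfatase alone. Relative to untreated material, a 2-O-sulfated peak will decline as a differently retained product, 79.96 Da lighter, rises. She should also compare untagged compounds with sulfated and unsulfated references, because this sulfate shifts the maximum near 232 nm about 2 nm shorter. Only entries supported by both tests should be signed off.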